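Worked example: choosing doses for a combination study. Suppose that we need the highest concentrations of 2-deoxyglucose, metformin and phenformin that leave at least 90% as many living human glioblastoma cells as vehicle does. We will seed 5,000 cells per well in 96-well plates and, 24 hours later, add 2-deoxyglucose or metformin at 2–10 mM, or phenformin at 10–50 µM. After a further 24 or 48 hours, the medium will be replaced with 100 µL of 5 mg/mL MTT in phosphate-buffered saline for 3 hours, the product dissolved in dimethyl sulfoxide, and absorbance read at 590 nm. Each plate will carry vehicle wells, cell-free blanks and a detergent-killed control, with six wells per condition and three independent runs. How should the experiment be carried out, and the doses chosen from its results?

Your threshold concerns the number of living cells, whereas MTT reports that number multiplied by each cell's reducing activity, which depends largely on NAD(P)H. These drugs act directly on that supply. 2-Deoxyglucose restricts glycolysis and can lower the signal in living cells, while metformin and phenformin inhibit complex I and stimulate glycolysis, which can shift it either way. A change of just 10% per cell would consume your whole margin, and larger changes are plausible at these doses. Removing the drugs will not reset metabolism, since trapped 2-deoxyglucose-6-phosphate and accumulated biguanides persist. Blanks and detergent controls cannot reveal this bias.

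The staining conditions add to the problem. MTT at 5 mg/mL is about ten times the usual working concentration, and three hours in glucose-free saline leaves cells relying on reserves that treatment may already have depleted.

I would therefore choose the doses by counting cells, because MTT could reject acceptable doses, especially of 2-deoxyglucose, or pass harmful ones. Keep your seeding, timing and controls, but add Hoechst and propidium iodide directly to the wells and count propidium-negative nuclei. Use the medium and glucose concentration intended for the combination study, keep vehicle wells subconfluent, and count at dosing to distinguish slowed growth from death. Include lower doses too, since 2 mM may already slow growth by more than 10%. For each drug and exposure time, take the highest concentration that consistently leaves at least 90% of the vehicle live-cell count.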